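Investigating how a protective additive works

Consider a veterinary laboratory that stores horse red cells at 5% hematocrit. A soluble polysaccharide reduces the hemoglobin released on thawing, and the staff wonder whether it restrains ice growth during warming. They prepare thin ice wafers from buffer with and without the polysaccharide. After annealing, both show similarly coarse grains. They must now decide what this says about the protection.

Such wafers establish only that the additive has no detectable activity alone. Cells may alter its behavior, so the complete mixture must be tested before the mechanism is rejected.

Set up buffer (B), additive in buffer (A), washed cells in buffer (C), and additive with washed cells (AC). Use the protective concentration and matched hematocrits, here 5% with flanking values such as 2% and 8%.

Splat 6 μL from about 1.5 m onto a −78 °C slide and allow 20 minutes at −8 °C. Measure G, the average size of the ten largest grains per polarized-light field, in at least three independent replicates.

The deciding quantity is G(AC)/G(C), which allows for obstruction by the cells themselves. A value clearly below both one and G(A)/G(B) indicates cell-dependent inhibition. Confirm it by following crystal growth in sucrose sandwiches of the same four groups.

The effect is not known to be general, and finer ice does not prove why cells survive. Report a positive result as a possible contribution to protection. A negative result at working density weighs much more heavily against the mechanism than buffer data alone.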